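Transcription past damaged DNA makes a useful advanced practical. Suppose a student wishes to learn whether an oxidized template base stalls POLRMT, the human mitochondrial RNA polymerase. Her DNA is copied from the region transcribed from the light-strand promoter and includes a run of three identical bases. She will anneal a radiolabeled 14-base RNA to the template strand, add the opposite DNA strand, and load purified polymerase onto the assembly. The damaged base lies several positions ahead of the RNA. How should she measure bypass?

Primer choice needs special attention when the purified human machinery initiates at the light-strand promoter. There, with a single nucleotide supplied, a dinucleotide primer slips or forms a dead end, while the trimer matching the first three transcript positions primes efficiently. This student's polymerase, however, receives a 14-base RNA already paired with DNA. It elongates a preassembled scaffold and never initiates, so the ordinary extension assay is the right one.

1. Prepare two scaffolds that differ only in whether the chosen base is oxidized. Anneal each by heating and slow cooling, with the DNA strands in slight excess over the labeled RNA.
2. Incubate each scaffold with the same concentration of POLRMT in the laboratory's usual elongation buffer. Remove a sample to show the starting RNA.
3. Start extension by adding all four nucleoside triphosphates, keeping their concentrations and the temperature equal in both reactions.
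4. Withdraw samples at intervals from seconds to minutes, and stop each in formamide containing EDTA.
5. Heat the samples and separate them on a denaturing polyacrylamide gel that resolves single bases. Include size markers to locate the damaged position.
6. Subtract background, then count the RNA stopped just before or opposite that position and all the RNA extending beyond it.
7. Calculate the bypass fraction by dividing the counts beyond the position by the sum of those counts and the stopped counts. Leave out unextended RNA, which never reached the damage.

Plot the bypass fraction against time for both templates. A band that builds up at the damage and later clears indicates a pause. One that persists indicates a block over the period observed. The undamaged scaffold reveals any pausing due to the surrounding DNA alone.

The student should keep her 14-base RNA and run the two time courses as designed.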